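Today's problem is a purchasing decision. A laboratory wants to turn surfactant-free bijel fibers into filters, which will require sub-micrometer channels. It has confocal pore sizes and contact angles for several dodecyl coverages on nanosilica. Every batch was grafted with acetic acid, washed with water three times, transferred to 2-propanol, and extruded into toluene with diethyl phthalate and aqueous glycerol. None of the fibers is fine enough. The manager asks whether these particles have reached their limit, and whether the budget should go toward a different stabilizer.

Before you spend anything, ask what all those batches share. Each left water at about pH 3, because three washes do not remove enough acid. That history affects particle charge in the alcohol, so the data describe only weakly ionized silica. They cannot tell you the material's limit.

You might object that extra charge should keep particles off the interface and let domains grow. It is a reasonable prediction, but in this system the domains become around ten times finer. You would hardly see a difference in the contact angles.

So have the laboratory take washed particles, still in water, and add 0.1 M NaOH until the meter shows 7–8. Two rounds of centrifuging and redispersing in 2-propanol follow. Coverage and pH interact, so they should cast a small grid that includes 13% at pH 8 and 17% at pH 7.

Base the purchase on those new fibers, measured from axis to surface. Look for large water cavities too, since they matter in a filter. We do not yet know the mechanism, so if filter production requires other liquids, run the grid again.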